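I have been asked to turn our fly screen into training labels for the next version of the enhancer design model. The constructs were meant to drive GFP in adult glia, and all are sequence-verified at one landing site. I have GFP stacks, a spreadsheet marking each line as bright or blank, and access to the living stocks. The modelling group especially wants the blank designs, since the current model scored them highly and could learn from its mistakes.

Ordinarily I would code bright as 1 and blank as 0, but a zero assumes that the line still has its glia. If they are missing or have changed identity, I could teach the model to avoid sequences that work. Correct inserts and bright neighbours at the same site cannot settle that.

Before exporting anything, I will stain about ten age-matched brains per blank line for Repo and GFP, beside a bright control. I will image the full depth of the regions containing the intended glia and compare their number and staining with the control.

GFP in Repo-positive cells earns a 1. Normal Repo without GFP earns a 0 for this age. If both are absent, I will mark the design inconclusive and withhold it from training, while keeping it in the denominator of our hit rate.

A brain with no Repo anywhere needs restaining. A persistent loss calls for a second marker and another transformant before I blame the sequence. I cannot predict whether any labels will change, so every zero gets checked.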